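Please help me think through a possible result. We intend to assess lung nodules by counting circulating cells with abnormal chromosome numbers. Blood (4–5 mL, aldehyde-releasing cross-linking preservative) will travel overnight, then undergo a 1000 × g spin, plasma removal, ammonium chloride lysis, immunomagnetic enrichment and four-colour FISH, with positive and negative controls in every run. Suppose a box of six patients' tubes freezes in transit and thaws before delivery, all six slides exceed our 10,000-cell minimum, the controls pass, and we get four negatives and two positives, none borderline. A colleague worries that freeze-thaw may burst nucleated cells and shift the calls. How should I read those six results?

If these calls were wrong despite passing controls, the likeliest hidden step would be transit, which the run controls never experienced. Freezing can rupture unfixed leukocytes, but these cells were in cross-linking preservative, which should give some protection, and every slide exceeded the cell minimum. Loss severe enough to prevent scoring did not occur.

Partial loss remains possible, but losing normal and abnormal cells alike leaves their ratio unchanged. Reversing a clear call would require strongly selective loss or a large change in enrichment, perhaps severalfold. Neither is excluded by the cell count, but there is no particular reason to expect it, since abnormal cells received the same fixation and cross-linked surface markers generally tolerate freezing.

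Nuclear damage could also blur or split signals. Freezing cannot change chromosome copy number, however, and damage sufficient to mimic convincing multi-probe gains should be visible as poor morphology and ragged signals on the patient slides.

The six results should be read as four negatives and two positives, with the assay's usual clinical limits. Record the temperature excursion and confirm normal nuclear and signal quality on the existing images. A redraw is warranted only if those look poor or the laboratory's specimen acceptance rules require one.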